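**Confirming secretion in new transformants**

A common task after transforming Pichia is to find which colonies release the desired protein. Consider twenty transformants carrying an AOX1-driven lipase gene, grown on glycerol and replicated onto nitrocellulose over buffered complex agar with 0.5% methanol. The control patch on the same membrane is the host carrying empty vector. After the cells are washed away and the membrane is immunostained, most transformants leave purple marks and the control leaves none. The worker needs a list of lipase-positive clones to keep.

This membrane can be read directly. Compare each position with the control, score those that are clearly darker as positive, and recover the corresponding clones from the master plate. Repeat any doubtful patches, then streak the positives for single colonies and store them.

More care is needed when the intended negative control is the producing strain with methanol left out. A strong secretor can stain fully under those conditions, probably because modest promoter activity after glycerol deposits enough protein to saturate detection. A sound assay may then appear to have failed.

In this example, the control has no recombinant lipase gene, so it cannot make the product whatever the state of its promoter. Its blank position also shows that host phosphatases and nonspecific antibody binding contribute little color. The ordinary comparison therefore answers the question, and no methanol series is required. Because the worker is asking only whether lipase is present, even a fully saturated mark is a valid positive. Ranking the retained clones by yield would be a separate measurement.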